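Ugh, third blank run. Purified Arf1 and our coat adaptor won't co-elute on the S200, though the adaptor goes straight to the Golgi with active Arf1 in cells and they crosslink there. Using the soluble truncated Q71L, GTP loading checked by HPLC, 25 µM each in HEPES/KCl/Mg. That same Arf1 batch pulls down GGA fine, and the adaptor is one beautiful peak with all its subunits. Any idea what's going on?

My best bet is that you're missing the membrane. Arf1 often binds coat adaptors weakly in solution, relying on lipids and cargo to concentrate the partners and hold the adaptor open. Your controls argue against bad protein, and GGA can bind Arf1 without that help.

I'd switch to liposome flotation. Start with 0.5 to 1 mM Golgi-like lipids containing about 5% PI4P, 2 µM full-length myristoylated Arf1 and 0.5 µM adaptor. Load nucleotide with liposomes present, using 2 mM EDTA followed by excess Mg. As a shortcut, anchor N-terminally His-tagged truncated Q71L on 5% nickel-chelating lipid, with any His tag removed from the adaptor.

Compare GTP, GDP and no Arf1, each with and without a lipid-anchored cargo tail:

- If GTP-dependent recruitment appears without cargo, the membrane was enough.
- If it needs cargo, the adaptor probably stays closed otherwise, so include the tail in future preps.
- If neither works, suspect a missing partner or modification. Add cytosol and blot for your adaptor, since crosslinking in cells doesn't prove direct binding.

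If you need a soluble complex, try excess cargo peptide and a mild crosslink before the S200, with a GDP control. Blot the fractions for Arf1, because an extra 20 kDa will barely shift a large adaptor.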